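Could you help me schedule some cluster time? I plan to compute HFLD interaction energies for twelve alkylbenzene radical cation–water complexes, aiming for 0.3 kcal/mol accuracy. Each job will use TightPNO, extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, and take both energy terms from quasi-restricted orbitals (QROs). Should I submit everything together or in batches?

Before booking anything, notice that one choice is serving two separable terms. When a requirement of one term spreads to the other, you can lose accuracy for no benefit, and every job inherits the loss.

Here only dispersion needs a restricted determinant. For this family, a QRO Hartree–Fock term typically leaves errors near 1 kcal/mol, against roughly 0.2 with unrestricted Hartree–Fock (UHF), possibly because UHF allows spin polarization. The direction isn't established, so you couldn't subtract an offset afterwards.

Submit one complex first. Form its counterpoise-corrected reference interaction energy from the UHF energies, add the QRO dispersion, and check the total against DLPNO-CCSD(T). UHF's poor showing in MP2 doesn't carry over to HFLD. If the check agrees, release the other eleven together, printing ⟨S²⟩ for every complex and cation. Compute QRO and restricted open-shell totals as well only where contamination is strong, taking about 0.2 above the ideal 0.75 as a warning.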